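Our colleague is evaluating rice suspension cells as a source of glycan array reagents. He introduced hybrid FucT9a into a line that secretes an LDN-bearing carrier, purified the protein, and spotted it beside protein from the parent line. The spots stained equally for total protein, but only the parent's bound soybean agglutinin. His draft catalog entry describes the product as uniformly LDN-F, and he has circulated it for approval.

The dot blot supports only the claim that little accessible LDN remains. Antennae lacking GalNAc would be negative too. In Nicotiana benthamiana, this enzyme yields substantial fucosylated terminal GlcNAc and limited LDN-F, whereas schistosome FucTD and FucTE suppress binding while giving mainly LDN-F. That knowledge is semiquantitative and rests on one carrier, so the balance in rice needs measuring.

He should stain both proteins with anti-LDN-F, then release their glycans using PNGase A. Mass spectra taken before and after combined β-N-acetylglucosaminidase and β-N-acetylhexosaminidase treatment will reveal which antennae are protected by fucose. Among these, fucosylated GlcNAc lies 203 Da below LDN-F on the same core, so he must allow for core fucose (146 Da) and xylose (132 Da). Each share is its peak intensity over total glycan intensity after treatment, provided the parent sample digests fully and the staining agrees.

The catalog should list any fucosylated GlcNAc separately, since it could attract fucose-binding proteins on an array. Until spectra exist, he should delete "uniformly" and give no proportion.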